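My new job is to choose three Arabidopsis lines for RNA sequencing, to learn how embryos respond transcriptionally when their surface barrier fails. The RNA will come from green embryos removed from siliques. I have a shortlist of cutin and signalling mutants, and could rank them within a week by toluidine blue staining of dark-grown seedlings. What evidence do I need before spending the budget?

I need evidence of leakage in the material I'll sequence. Seedlings won't supply it: a known cutin mutant leaks after germination, yet its expanded, immature embryos stain nearly like wild type. I could end up profiling embryos with no detectable barrier loss.

I'll dissect at that stage and match everything to wild type, whose uptake falls appreciably from mid torpedo. Spare embryos get 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20 for one minute, then five rinses, with ale1-4 as my leaky control. Only lines with excess embryo staining will go for sequencing.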